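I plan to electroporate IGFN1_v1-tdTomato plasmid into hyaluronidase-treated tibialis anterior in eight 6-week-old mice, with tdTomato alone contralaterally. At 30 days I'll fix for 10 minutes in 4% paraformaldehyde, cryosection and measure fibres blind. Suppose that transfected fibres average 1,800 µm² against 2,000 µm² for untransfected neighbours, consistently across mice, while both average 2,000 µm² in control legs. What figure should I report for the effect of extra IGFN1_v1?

The most direct comparison is between transfected fibres and their untransfected neighbours, which share the same muscle, electroporation and processing. The difference is 200 µm² on a baseline of 2,000 µm², or 10%.

That gap could mislead if electroporation favoured smaller fibres, if damage or fluorescent protein expression shrank them, or if their neighbours enlarged. Any of these would need to produce a difference approaching 200 µm² to explain the result. However, tdTomato-positive and negative fibres are equal in the control legs, and untransfected fibres average 2,000 µm² on both sides. The controls therefore give no support to these explanations.

Another consideration is whether the bulky tdTomato tag keeps IGFN1_v1 from its normal sites. To overturn the interpretation, the fusion would have to shrink fibres through an activity that the untagged protein lacks. Simple loss of function would more likely weaken an effect than create one. IGFN1_v1 is itself a large, modular protein, terminal tags are often tolerated by such proteins, and nothing described suggests aggregation or mislocalisation. The possibility warrants naming the construct in the report, but gives no reason to adjust the estimate.

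The figure to report is a 10% reduction in mean fibre cross-sectional area, or 200 µm², after 30 days of IGFN1_v1-tdTomato expression, against no change with tdTomato alone. The confidence interval should come from the eight per-mouse values, each calculated as the transfected-minus-neighbour difference in the test leg less the same difference in the control leg.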